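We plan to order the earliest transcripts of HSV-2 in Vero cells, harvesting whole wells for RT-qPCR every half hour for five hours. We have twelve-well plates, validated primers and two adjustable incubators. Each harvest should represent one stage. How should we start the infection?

You can control when infection begins, but you will measure something several steps later. If those steps take different times in different cells, even a perfect start yields a mixture. Here each well would pool leaders and stragglers, making successive transcripts look simultaneous.

In HSV-1, aligning entry, even into the nucleus, fails to align expression, probably because much of the variation develops afterward. Warming to 39°C instead of 37°C helps most. A multiplicity near 20 also helps, although 5 already infects nearly everything. For HSV-2, treat this as a lead to test.

Bind at a multiplicity of 20 for one hour at 4°C, wash once with cold PBS, and shift replicate plates rapidly to 37°C or 39°C. Fix wells at short intervals and stain for a native immediate-early protein. If the warmer condition helps, the positive fraction should rise over a shorter period to the same plateau. In that case use 39°C throughout, with time-matched mocks.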